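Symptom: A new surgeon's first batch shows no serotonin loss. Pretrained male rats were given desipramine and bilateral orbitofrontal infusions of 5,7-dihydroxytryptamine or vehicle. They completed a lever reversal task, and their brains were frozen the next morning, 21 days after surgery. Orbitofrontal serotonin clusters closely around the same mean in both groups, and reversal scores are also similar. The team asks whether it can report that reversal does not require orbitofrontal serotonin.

Reporting that conclusion would treat an unverified lesion as a successful one. With no demonstrated depletion, similar scores say nothing about whether the task needs serotonin.

Normal terminal values can follow a good local lesion when tissue is taken about three months or more after surgery, because surviving raphe neurons can restore orbitofrontal serotonin. These brains were frozen on day 21, directly after testing. An effective lesion should then leave only around a fifth of the sham concentration. The assay was suitably timed, so take it at face value and look for an ordinary technical failure.

1. Check the measurement. Confirm sample labels, group codes, peak identity, calibration and normalization to tissue weight or protein. Rerun retained extract if anything is doubtful.
2. Check the dissection. Punches that miss the infused area or include much untreated cortex can conceal a loss.
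3. Review the infusate records. The compound oxidizes readily, so confirm proper storage, fresh preparation in ascorbate vehicle and protection from light. Check the concentration calculation against the laboratory protocol.
4. Review delivery. Look for blocked injectors, leaks and coordinate errors, and inspect needle tracks in any remaining tissue.
5. Compare raw serotonin concentrations with shams and report the confidence interval. Examine noradrenaline, dopamine and neighboring cortex against shams too, since changes there may point to a misplaced or nonselective infusion.

If a labeling or assay error explains the result, correct it and reanalyze. If the measurement and sampling hold up, record the batch as a failed lesion and draw no conclusion about serotonin from its behavior. Correct the fault and repeat on the same schedule, again verifying depletion in the tested rats. An extra cohort for earlier tissue collection is unnecessary, because these animals already provide tissue from the relevant period.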